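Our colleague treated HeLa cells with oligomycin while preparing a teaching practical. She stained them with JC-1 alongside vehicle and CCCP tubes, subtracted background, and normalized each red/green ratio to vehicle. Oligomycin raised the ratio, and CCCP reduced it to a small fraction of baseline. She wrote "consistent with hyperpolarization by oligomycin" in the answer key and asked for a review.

Her answer can stand. An increased ratio loses its directional meaning when the depolarizing control is absent, unresponsive or reversed, the last being a possibility in Prototheca wickerhamii. That gives no reason to reinterpret human cells whose CCCP control dropped as expected under the same conditions. Dividing the corrected oligomycin ratio by the vehicle ratio is the right calculation, and a value above 1 supports her wording. She should go ahead with the practical and display the CCCP result beside the treatment.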